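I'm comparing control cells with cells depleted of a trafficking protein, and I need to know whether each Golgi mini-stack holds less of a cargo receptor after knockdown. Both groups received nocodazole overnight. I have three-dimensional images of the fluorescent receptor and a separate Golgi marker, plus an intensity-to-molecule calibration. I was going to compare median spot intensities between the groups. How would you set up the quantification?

Compare receptor per estimated stack, because some of your spots may be stable pairs. If half are pairs, the mean per spot runs 1.5 times the amount per stack. The median is no safer, as it can jump between the single and paired populations. A knockdown that merely reduced pairing could therefore look like receptor loss.

Outline objects using the Golgi marker, keeping adjoining pairs whole. Obtain each object's blur-corrected length L, and convert its integrated receptor signal to molecules after subtracting background. Next, establish the unit length l in both conditions, preferably by electron microscopy. About 0.6 μm suits endothelial cells as a start, putting the cutoff near 0.9 μm. Score each object as n = max(1, round(L/l)), then compare the per-cell values of Σ molecules / Σ n.

Not every laboratory finds the same pairing, so verify it in a subset at higher resolution and confirm that objects scored as two have roughly double the signal. Give the paired fraction for each group, and see whether the knockdown effect survives modest changes in l and threshold.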